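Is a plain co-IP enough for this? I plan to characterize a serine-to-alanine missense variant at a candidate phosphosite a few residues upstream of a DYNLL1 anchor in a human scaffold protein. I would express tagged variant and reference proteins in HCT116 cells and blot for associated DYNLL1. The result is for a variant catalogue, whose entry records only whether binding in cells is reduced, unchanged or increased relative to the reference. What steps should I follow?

Yes, a quantitative co-IP is the right experiment.

Alanines near an anchor cause trouble when they are used as stand-ins for an unphosphorylated protein. In 53BP1, changing a serine five residues before an anchor modestly reduces DYNLL1 binding, probably by weakening the site itself. Someone hoping to claim regulation by a kinase would need to compare parent and mutant after confirmed dephosphorylation, and might need a construct that preserves the whole bound stretch.

Your catalogue asks only what this variant does to binding in cells. If it binds less because a side-chain contact is lost, the entry is "reduced." If it binds less because a phosphate is lost, the entry is also "reduced." The substitution is the very thing you are studying, so designing around it would remove your subject, and stripping phosphate would take you away from the cellular state you want to describe.

Run it in the ordinary way:

1. Express the reference and variant at similar levels, with a tag-only sample for background.
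2. Lyse them side by side in the same mild buffer, with the usual protease and phosphatase inhibitors, and save some input.
3. Capture the tagged proteins from equal amounts of lysate and wash them identically.
4. Blot inputs and eluates for both the tag and DYNLL1, staying within the linear range of detection.
5. Subtract background, divide the DYNLL1 signal by captured bait, and express the variant as a fraction of the reference.
6. Repeat with independent transfections, so that you can tell a partial change from ordinary scatter.

Then choose the category that your replicates support, note the cell line and assay, and submit the entry.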